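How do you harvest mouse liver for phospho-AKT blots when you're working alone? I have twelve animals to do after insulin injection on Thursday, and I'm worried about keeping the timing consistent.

Stagger the injections so that you only ever handle one mouse at a time. I'd collect liver 10 minutes after intraperitoneal insulin and start a new animal every 15 minutes, which gets twelve done in three hours. Use the dose and killing method on your approved protocol. A typical dose for lean mice is 0.75 to 1 U/kg after a 4 to 6 hour fast. Stagger food removal by cage too, and spread groups and saline controls across the session so that order doesn't masquerade as a treatment effect.

On Wednesday, label the tubes or foil and print a schedule with space for actual times. On Thursday, weigh the mice and calculate every dose before starting, dilute the insulin fresh, and set out instruments and enough liquid nitrogen for top-ups. Work from one continuously running clock.

Inject at zero and kill at exactly 10 minutes. Cervical dislocation, if you're trained and approved, avoids the effects of carbon dioxide or anaesthesia on signalling. Confirm death, open the abdomen, cut a piece from the left lateral lobe, blot it once and freeze it immediately, ideally with tongs precooled in liquid nitrogen. Aim for under a minute from death to freezing, because phosphorylation changes quickly in ischaemic tissue. Take two or three pieces of roughly 50 mg so you have spares, and leave any other tissues until the liver is frozen.

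If three hours is too long, you can overlap animals, but alone I'd keep the slack, and add a short break after the sixth. If one runs late, record the real time and push the next injection back. Note any doubtful injections as well, since a missed one is a common reason for a nonresponder.

Store everything at minus 80 °C and process it together another day, homogenising straight from frozen in cold RIPA with protease and phosphatase inhibitors. Blot 20 to 30 µg for phospho-Ser473 and total AKT.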